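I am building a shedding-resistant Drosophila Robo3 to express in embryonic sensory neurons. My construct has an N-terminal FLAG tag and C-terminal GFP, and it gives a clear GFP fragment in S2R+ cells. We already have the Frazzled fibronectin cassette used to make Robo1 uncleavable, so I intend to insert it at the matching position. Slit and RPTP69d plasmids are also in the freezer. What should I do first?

Map Robo3's own cut by sizing deglycosylated FLAG and GFP fragments against truncation standards. In cultured cells, your intended swap leaves cleavage unchanged and eliminates detectable binding to RPTP69d, which normally raises surface Robo3, so a neuronal defect could mislead you.

I know of no validated replacement, so try several small edits at the mapped site. At matched expression, require lower GFP fragment/(fragment + full-length) and less FLAG in the medium. Before making flies, confirm that candidates co-immunoprecipitate Slit and RPTP69d, and that RPTP69d still increases their surface-to-total ratio normally.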